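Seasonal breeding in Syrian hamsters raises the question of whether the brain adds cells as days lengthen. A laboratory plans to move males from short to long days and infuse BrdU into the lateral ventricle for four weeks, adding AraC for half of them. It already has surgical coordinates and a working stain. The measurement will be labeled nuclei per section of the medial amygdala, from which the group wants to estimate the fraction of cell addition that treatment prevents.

A new cell is counted only if BrdU reached its progenitor during DNA synthesis, and AraC can block that division only if it arrives too. These are separate requirements.

Let N be the number of new cells without treatment and L the fraction labeled. The vehicle count is V = NL. If a fraction R of those cells comes from progenitors exposed to AraC, and exposure prevents a fraction E of their output, the treated count is A = NL(1 − RE). With equal labeling in both groups, knockdown is therefore 1 − A/V = RE.

In rats, ventricular infusion appears to leave both L and R near zero for the medial amygdala, even over four weeks. A tiny L makes V tiny however large N is. Raising L restores the counts, but L cancels from the ratio, so knockdown stays near zero while R does. The rat evidence is qualitative and supplies no distance cutoff, so hamsters need their own test. The steps follow from the equations.

1. Ask where the target's progenitors divide. If that is unknown, assume that ventricular delivery misses them.
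2. Raise L by injecting BrdU intraperitoneally in both groups daily throughout treatment, omitting it from the pump. Rat practice suggests 50–200 mg/kg. Find the lowest dose that gives dependable hamster counts without impairing growth. Because L remains below one, counts are relative.
3. Test RE in a preliminary AraC versus vehicle comparison. Calculate 1 − A/V from group means in the amygdala and in a periventricular nucleus, where R should be high.
4. Proceed if both show knockdown. If neither does, investigate delivery and dose. If only the periventricular nucleus does, the drug is active but amygdala R is probably small, so validate a local infusion or choose another region.

Until amygdala knockdown is demonstrated, unchanged breeding behavior reveals nothing about the role of its new cells.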